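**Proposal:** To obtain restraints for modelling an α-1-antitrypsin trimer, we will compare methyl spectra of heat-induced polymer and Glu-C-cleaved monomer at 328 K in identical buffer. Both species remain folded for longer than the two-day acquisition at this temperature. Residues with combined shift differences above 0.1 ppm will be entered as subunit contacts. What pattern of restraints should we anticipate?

**Review:** Many readers will question two days at 328 K, but you state that both species withstand it.

My concern is the conversion of every difference from a control into a contact. That works only if assembly is all that separates the samples. Anything else introduced while making the control enters the model under the same label.

Glu-C introduces a strand four residues short, by cleaving at P5–P4. Expect two tidy clusters near the base of sheet A, with shifts reaching about 0.3 ppm. The software will obligingly build a false interface around them.

The control should be cleaved at P1–P1′ with chymotrypsin, although much protein is forfeited as covalent complex. Incubate enzyme and antitrypsin at roughly 1:1.5 by moles overnight at 37 °C, quench, and recover the free cleaved form by anion exchange. Its spectrum nearly coincides with the polymer's, so plan for few restraints, and consider only differences that survive against this reference.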